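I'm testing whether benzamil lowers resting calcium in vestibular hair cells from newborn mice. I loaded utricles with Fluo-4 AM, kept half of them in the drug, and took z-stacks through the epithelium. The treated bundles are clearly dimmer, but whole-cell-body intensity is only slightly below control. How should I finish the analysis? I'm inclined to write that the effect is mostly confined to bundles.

Remeasure before writing that. The upper soma appears to trap Fluo-4 in organelles, even after short room-temperature loading, and stays bright when transduction stops. Including it can hide a cytosolic decrease.

Reslice the cells lengthwise and box each from mid-soma to just inside the base. Divide mean intensity by the matched control mean. In chick cochlea, stopping transduction roughly halves this basal signal. Your utricles may behave differently, so plot bundle-to-base profiles in both groups, and lower the top edge equally for both if puncta reach the boxes.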